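Dear colleague,

Anyone testing an antiviral coating would assume that uncoated steel is a fair blank. But some viruses are largely lost after a day of wet contact with the metal alone, so a working coating can score nothing. It takes an inert plastic surface to reveal how much the supposed blank was doing. Keep that in mind for your thesis work.

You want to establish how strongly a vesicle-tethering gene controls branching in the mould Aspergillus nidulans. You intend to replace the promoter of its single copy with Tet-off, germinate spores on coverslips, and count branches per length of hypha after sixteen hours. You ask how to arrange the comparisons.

Here, too, the treatment sits on a foundation that may have effects of its own, and using that foundation as zero discards them. The replacement strain stands where the steel did, with doxycycline as the coating. Should it branch abnormally already, you could mistake a major regulator for a minor one.

In yeast, replacing a promoter can partly disable a gene without repressor, while transcript and growth stay normal. Whether your mould does this needs checking by branch counts. Use the wild-type parent as your inert surface. Also add a native-promoter copy back to the conditional strain, since the parent alone cannot distinguish lost function from transformation damage. Grow all three with and without doxycycline. If untreated branching is abnormal and the add-back corrects it, include that defect in the gene's effect by comparing repressed hyphae with the parent.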